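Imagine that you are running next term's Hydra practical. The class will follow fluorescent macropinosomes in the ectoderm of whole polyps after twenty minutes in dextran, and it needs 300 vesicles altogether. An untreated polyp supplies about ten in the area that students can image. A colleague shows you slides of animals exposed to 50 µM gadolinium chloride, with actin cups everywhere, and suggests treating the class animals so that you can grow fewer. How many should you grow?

You should grow thirty, which is 300 divided by the untreated yield of ten, whether you add gadolinium or not.

Think about a crowded shop. It may be crowded because more people are buying, or because the checkout has jammed. Cups are the people inside, and vesicles are the completed sales. The number of cups equals how often they start multiplied by how long they last. Vesicle production equals how often they start multiplied by the fraction that close.

In intact Hydra, gadolinium at this dose gives you the crowd, yet a twenty-minute pulse reveals no detectable gain in filled vesicles. Assume a threefold gain, grow ten polyps, and your class gets around a hundred vesicles.

We do not know that the checkout really jams. Poor acidification could also hide vesicles labeled with pHrodo, and the evidence is too limited to exclude a modest change. You can check by pulsing treated and untreated animals side by side, washing, and counting vesicles over several independent preparations, adding a pH-insensitive dextran. Until cargo shows a gain, keep all thirty.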